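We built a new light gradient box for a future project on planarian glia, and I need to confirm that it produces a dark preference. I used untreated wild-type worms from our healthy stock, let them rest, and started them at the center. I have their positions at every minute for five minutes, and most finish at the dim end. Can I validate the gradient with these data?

Test the mean position against the center at each minute after zero, using one-sample t-tests with Bonferroni correction and including every worm. A clear shift toward darkness is the result you need, and reversing the gradient will check for a side bias. Rested animals can mislead when glia have been depleted, because their deficit may emerge only after about 20 minutes of light and shaking. Your worms are untreated stock with no glial loss to conceal, so the ordinary rested assay is right for checking the box.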